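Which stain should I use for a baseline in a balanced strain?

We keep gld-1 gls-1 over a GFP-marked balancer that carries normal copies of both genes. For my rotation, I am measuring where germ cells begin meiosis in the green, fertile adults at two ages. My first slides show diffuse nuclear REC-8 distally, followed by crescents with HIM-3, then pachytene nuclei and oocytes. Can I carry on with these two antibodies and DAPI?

The natural first choice is to mark where diffuse REC-8 gives way to HIM-3, and it will work for these animals.

The strain name might give a reader pause, because gld-1 gls-1 homozygotes can begin meiosis with no visible HIM-3. Scoring them takes phospho-SUN-1 together with the REC-8 decline and crescent morphology. Your green adults, however, are heterozygotes with a working copy of each regulator, and their HIM-3 appears where it should. There is no missing signal to work around.

Pick green mid-L4 larvae and age them for your two chosen intervals. Dissect and stain them as before, including wild type as a staining control. In each intact gonad, count rows from the distal end to the place where nucleoplasmic REC-8 falls strongly and HIM-3-positive crescents begin. Residual chromosomal REC-8 is normal. Use the same boundary definition at both ages, and report the row counts, the number of gonads and the stains. Label the data as coming from balanced heterozygotes.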